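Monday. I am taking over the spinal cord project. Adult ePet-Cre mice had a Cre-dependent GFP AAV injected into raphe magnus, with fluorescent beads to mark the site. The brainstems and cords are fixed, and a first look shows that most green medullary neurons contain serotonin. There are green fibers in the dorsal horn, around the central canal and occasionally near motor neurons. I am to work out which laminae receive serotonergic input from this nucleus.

Tracing everything green would assume that the virus needs Cre absolutely, and it does not. Non-serotonergic neurons around this injection also project to the cord. If a few express GFP and end in one lamina, I could draw a pathway that is not serotonergic at all. The medullary counts cannot settle that, so the evidence must come from the spinal axons themselves.

I will save one series through the injection and every cord level of interest. It gets 48 hours at 4°C with three primaries: chicken anti-GFP at 1:1,000, rabbit anti-serotonin at 1:5,000 and goat anti-serotonin transporter (SERT) at 1:5,000. The buffer is PBS containing 0.2% gelatin and 0.25% Triton. Donkey secondaries with separable fluorophores follow at 1:200 for two hours at room temperature. I will adjust concentrations until the finest serotonin axons show.

The neighboring series gets GFP staining with nickel-DAB to expose faint projections. I am looking for twisting, varicose arbors, as smooth, straight axons are probably passing through.

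Then comes the decisive part. Every candidate field needs a confocal stack at 63×/1.4, pinhole at one Airy unit. SERT or serotonin has to accompany the green fiber over consecutive optical sections. With innervation this dense, a single overlapping spot means little. Only fields that pass go on my map, and each lamina in each mouse gets a score of colabeled GFP length divided by total GFP length.

Green-only fibers might just be weakly stained, so I will call them unconfirmed and check GFP-negative serotonin axons beside them at matching depth. I will also examine cords from injected Cre-negative littermates. Labeled somata will define the source, because beads understate viral spread.

For ascending axons I would allow for up to about a tenth being strays. I cannot assume that for descending ones, so my own scores must supply the figure.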